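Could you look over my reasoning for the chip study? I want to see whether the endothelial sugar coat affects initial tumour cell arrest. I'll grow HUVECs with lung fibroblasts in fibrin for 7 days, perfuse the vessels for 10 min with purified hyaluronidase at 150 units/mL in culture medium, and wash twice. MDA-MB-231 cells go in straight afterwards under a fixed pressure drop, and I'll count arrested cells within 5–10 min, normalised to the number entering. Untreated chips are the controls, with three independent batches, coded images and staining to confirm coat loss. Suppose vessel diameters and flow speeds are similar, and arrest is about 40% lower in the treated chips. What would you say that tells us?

Enzymatic stripping is easiest to interpret on a monolayer, where the enzyme rinses away and cells stop only by adhesion. A vessel network in fibrin differs because it can retain enzyme and trap cells in narrow branches. Similar diameters and flow speeds make a change in simple trapping unlikely, and any trapping common to both groups would tend to dilute an adhesive effect.

Retained enzyme matters because MDA-MB-231 cells carry their own hyaluronan coat. To explain the result, enough would have to survive washing to strip those cells before they arrest. However, a protein of roughly 60 kDa crosses an intact endothelium only slowly during a 10 minute exposure, two washes clear most of the luminal enzyme, and the cells arrive in fresh medium and transit within seconds to minutes. A small contribution is possible, but it is unlikely to account for a 40% fall.

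The treatment might also inflame the endothelium, through hyaluronan fragments or trace contaminants. Induction of E-selectin, VCAM-1 and ICAM-1 takes hours, whereas this experiment ends roughly 20 to 30 minutes after enzyme first enters. Stored P-selectin and von Willebrand factor can appear within minutes, but these would be expected to increase arrest. Inflammation therefore fits the result poorly, although it would deserve attention in a later extravasation measurement.

The reasonable reading is that the hyaluronidase-sensitive part of the endothelial coat promotes initial tumour cell arrest in these vessels, outweighing any shielding it provides. Binding of tumour cell CD44 to endothelial hyaluronan is the likeliest mechanism, though showing that would require CD44 blockade or knockdown. The claim should centre on hyaluronan, since heparan sulfate remains and testicular hyaluronidase, if used, also cleaves some chondroitin sulfate. The remaining 60% of arrest plausibly reflects mechanical trapping and other adhesion molecules.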